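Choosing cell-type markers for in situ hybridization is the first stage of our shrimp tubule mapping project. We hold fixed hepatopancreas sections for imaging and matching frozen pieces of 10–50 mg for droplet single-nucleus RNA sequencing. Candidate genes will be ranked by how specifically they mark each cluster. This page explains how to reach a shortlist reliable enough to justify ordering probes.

Each expression profile comes from a droplet holding a nucleus and any RNA floating around it. In frozen shrimp hepatopancreas, thawing in buffer is enough to release nuclei. Adding the conventional Tween-20 can rupture them, spilling RNA that blurs marker specificity.

1. Prepare detergent-free salts to spare the exposed nuclei: 75 mM NaCl, 0.5 mM CaCl₂, 11 mM MgCl₂ and 5 mM Tris-HCl, pH 7.5.
2. Place frozen tissue in 1 mL of ice-cold salts with 0.01% BSA, where release begins.
3. Limit disruption to a minute of mincing and 30 seconds each of P1000 and P200 pipetting. No lysis period is needed.
4. Protect the microfluidics by straining through 40 µm, then 20 µm. Rinse with 1 mL of the same buffer.
5. Wash with 3 mL of salts containing 40 U/mL RNase inhibitor, spinning at 500 g and 4°C for five minutes. Resuspend in this wash at 20 µL per milligram.
6. Verify nuclear integrity on a stained pilot, because formal validation is lacking. Only then sequence and rank markers.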